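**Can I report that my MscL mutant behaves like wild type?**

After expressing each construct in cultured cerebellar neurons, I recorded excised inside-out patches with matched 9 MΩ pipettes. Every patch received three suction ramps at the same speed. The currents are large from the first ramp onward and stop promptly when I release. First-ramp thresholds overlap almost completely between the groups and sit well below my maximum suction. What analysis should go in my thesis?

Most people would compare the first-ramp thresholds directly, and that is the right choice here.

It becomes risky in cell-attached recordings, where early ramps often produce small, noisy bursts, probably because the cytoskeleton restrains the membrane. Those partial responses can make different variants look identical until repeated suction brings out full ones. Your patches were excised, which already reduces that support, and your large, promptly closing currents are full responses from the outset. You have no need for extra conditioning cycles.

Hide the construct labels and drop any sweep that fails to return to baseline. Read the measured pressure at the first evoked current, using the two later ramps as a repeatability check. Then compare the groups with one value per cell, showing the individual points and a confidence interval for the difference.

You can write that you detected no shift in threshold under these conditions. To say that the thresholds are effectively the same, the interval should also be narrow enough to exclude any shift you would consider important.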